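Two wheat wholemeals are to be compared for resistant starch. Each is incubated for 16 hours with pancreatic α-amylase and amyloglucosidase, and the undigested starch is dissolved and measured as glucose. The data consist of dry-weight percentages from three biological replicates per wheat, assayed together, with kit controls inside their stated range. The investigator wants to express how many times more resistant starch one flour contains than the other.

Measure both flours side by side with each of two α-amylase lots before stating a fold difference. The reason follows from counting whatever escapes digestion as resistant.

Let flours A and B read a and b with the first lot. With the second, they read a × kA and b × kB, where each k is that flour's lot factor. Therefore:

second ratio = (a/b) × (kA/kB).

The lot cancels only if kA = kB. Wholemeal factors can reach about two and can differ between flours, even when labelled activities match. Kit controls and purified starch have factors near one, so they reveal neither kA nor kB.

To estimate the factors, test identical flours with both lots over n runs, changing nothing else. For each flour and run, take d = ln(second-lot result / first-lot result). Then k = exp(mean d), with confidence limits exp(mean d ± t × SD(d)/√n), using n − 1 degrees of freedom.

Use a common correction only if the factors agree. Otherwise, give both ratios and conclude only what both support. Evidence is too sparse to say how often lots differ or which is accurate.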